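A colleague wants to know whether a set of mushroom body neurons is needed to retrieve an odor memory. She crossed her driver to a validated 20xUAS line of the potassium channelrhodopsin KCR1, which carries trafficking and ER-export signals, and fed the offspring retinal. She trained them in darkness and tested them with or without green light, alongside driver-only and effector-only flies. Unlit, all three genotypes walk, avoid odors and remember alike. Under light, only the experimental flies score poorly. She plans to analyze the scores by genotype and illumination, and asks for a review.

Her plan is sound, and she should keep this line.

Strong expression of an inhibitory opsin with these signals sometimes disturbs behavior before any activating light is given. The bistable anion channel Aion can do this at 20xUAS, so it is better started at 5xUAS. Light may still have a significant effect in such animals, but their depressed baseline makes the neurons seem less important than they are. The warning sign is a difference between unlit experimental animals and their genetic controls. That would call for excluding stray light and then lowering expression.

Here, the unlit, retinal-fed flies perform like both controls, so there is no baseline deficit to shrink the effect. A validated 20xUAS line is also the right starting point for KCR1. Rebuilding it at 5xUAS would replace a working tool with an untested one.

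She should estimate the lit-minus-unlit difference for each genotype and test whether the experimental difference exceeds those of the controls. With the usual checks that illuminated flies can still smell and walk, that supports a role in retrieval.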